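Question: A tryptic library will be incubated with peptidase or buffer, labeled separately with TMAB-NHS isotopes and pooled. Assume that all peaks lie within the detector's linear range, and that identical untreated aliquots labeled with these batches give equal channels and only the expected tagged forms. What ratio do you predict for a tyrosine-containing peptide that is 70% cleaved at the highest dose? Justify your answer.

Model answer: Saturation could compress the ratio, but the peaks are within the linear range.

Derivatization can also mislead by converting analytes into unplanned relatives, much as hot base scrambles amino ester stereocentres during coupling, probably through deprotonation. In TMAB labeling, this requires impurities that iodinate Tyr or His or cyanylate Cys. The resulting uneven losses mimic or mask cleavage, so peptides with those residues are ordinarily excluded altogether.

Here, however, the same batches give equal channels without side products on the same library, which is precisely the condition for relaxing that exclusion. Keep the peptide and read it normally. Its enzyme-to-control ratio should be about 0.30, making it a good substrate.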